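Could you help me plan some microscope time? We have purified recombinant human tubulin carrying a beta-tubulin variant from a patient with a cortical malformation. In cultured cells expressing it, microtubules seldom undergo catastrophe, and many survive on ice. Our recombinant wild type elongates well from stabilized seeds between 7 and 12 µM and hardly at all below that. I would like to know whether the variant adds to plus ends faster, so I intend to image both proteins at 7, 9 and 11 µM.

Those cellular traits suggest that your variant favors assembly. At 7 to 11 µM it may assemble or aggregate in solution, leaving nothing measurable on the seeds, so I would change the plan.

Start by diluting the pure variant through 11, 7, 5, 3, 2 and 1 µM. Keep the low points even though wild type cannot grow there, because the usable range could be around threefold lower.

Wherever you get clean elongation, record several concentrations and fit v = kC − b, with v the growth rate and C the total tubulin concentration. Fit wild type over its own range. If the ranges never meet, compare the slopes k, which reflect apparent on-rates.

Only if every dilution fails should you mix variant and wild type 1:1. Compare the mixture with pure wild type at totals of 7, 9 and 11 µM, and verify that 5.5 µM wild type alone does not grow. Growth in the mixture then shows that the variant contributes. Blending has little evidence behind it, and that comes from yeast, so repeat it independently and attribute the rates to the mixture.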